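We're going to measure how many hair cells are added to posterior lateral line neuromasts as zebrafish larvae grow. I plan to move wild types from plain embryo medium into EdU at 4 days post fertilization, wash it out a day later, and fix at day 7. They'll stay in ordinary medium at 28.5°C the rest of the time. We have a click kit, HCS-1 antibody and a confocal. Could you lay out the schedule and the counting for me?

The usual approach is an EdU pulse over the period of interest, followed by a chase. Its weak spot appears in larvae that have spent 24 hours in gentamicin, where a pulse begun after washout can miss the regenerative rise in labeled hair cells. Your larvae receive no damaging drug, and you are measuring normal growth, so your schedule is right as it stands.

1. Set aside about ten healthy larvae for each group you want to report. Use siblings so that their ages match.
2. At 4 days post fertilization, transfer them to 500 µM EdU in embryo medium, and keep them at 28.5°C for 24 hours. Cells that replicate their DNA during this day will take up the label.
3. Wash three times in fresh embryo medium.
4. Keep the larvae in plain medium for 48 hours. This gives the daughters of labeled precursors time to become hair cells. Fix on day 7.
5. Detect EdU with your click kit. Then stain hair cells with the anti-otoferlin antibody HCS-1 at 1:100 and a fluorescent secondary, and stain nuclei with 2 µg/ml DAPI for 10 minutes.
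6. Image neuromasts P1 to P3 through 12 optical slices spaced 1 µm apart. Score a hair cell as labeled when the EdU-positive nucleus lies within an HCS-1-positive cell, and follow it through neighboring slices so that you count it once.
7. Count all hair cells in P1 to P9 under the microscope.
8. Express the labeled and total counts as averages per neuromast for each larva, and use those averages in your summary.

The totals tell you how many hair cells a neuromast holds by day 7. Go ahead as planned, and report the labeled count as hair cells descended from precursors that replicated their DNA between days 4 and 5.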